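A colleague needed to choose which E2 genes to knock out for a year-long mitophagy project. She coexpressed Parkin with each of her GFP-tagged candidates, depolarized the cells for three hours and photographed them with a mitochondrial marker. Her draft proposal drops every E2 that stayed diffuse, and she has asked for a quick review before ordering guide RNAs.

Keep those candidates, because transient partners can look diffuse with GFP. Self-associating tags let even inactive Parkin accumulate on mitochondrial phospho-ubiquitin without ubiquitination feedback, and this multivalency can trap E2s. Coexpress oligomeric Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green, retaining the E2's catalytic cysteine. Before and after depolarization, divide green intensity overlapping mitochondria by total green intensity per cell. Use Azami-Green alone and UBE2L3 F63R as negative controls. Foci show only binding, so confirm that hits support ubiquitination by active Parkin before choosing knockouts.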